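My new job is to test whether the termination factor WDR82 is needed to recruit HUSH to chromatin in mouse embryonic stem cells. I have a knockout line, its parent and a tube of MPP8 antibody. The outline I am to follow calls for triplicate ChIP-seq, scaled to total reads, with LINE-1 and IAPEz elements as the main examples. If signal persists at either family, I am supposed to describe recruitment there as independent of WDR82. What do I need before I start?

I need to be clear about what this antibody sees. It will bring down MPP8 in any complex, so persistent signal doesn't show persistent HUSH. In this very cell type, losing WDR82 sharply reduces binding by TASOR, a defining subunit, yet MPP8 scaled to total reads goes up at HUSH-bound IAPEz. Following the outline, I would call those elements independent of WDR82, or even enriched for HUSH, just as they were losing it.

At HUSH-bound LINE-1 elements the two proteins fall together, so MPP8 would give me the right direction. I can't extend that to LTRs, and I must keep the families apart so that opposing changes don't cancel.

So I need TASOR profiles from both parent and knockout. Its antibodies are troublesome, which I can avoid by tagging the endogenous gene in each line. I'll define targets by TASOR and MPP8 together in the parent, then judge dependence on WDR82 from TASOR.

If the MPP8 data arrive first, I'll present them as relative MPP8 signal, with HUSH at LTRs and TRIM28-bound sites left open. I'm starting the tagging this week.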